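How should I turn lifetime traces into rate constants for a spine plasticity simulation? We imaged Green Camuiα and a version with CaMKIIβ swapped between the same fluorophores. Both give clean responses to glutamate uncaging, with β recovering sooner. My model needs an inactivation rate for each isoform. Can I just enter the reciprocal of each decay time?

Best answer: First establish that both sensors form holoenzymes. Tags tolerated by α appear to disrupt β assembly in lysate, although the neuronal consequences are inferred. Since phosphorylation between neighbours sustains activity, your simulation could inherit an artificially fast rate.

Run each sensor's HEK293 lysate over Superose 6, detecting GFP, and compare it with a singly tagged reference of the same isoform. Extra late peaks, with cleavage excluded on a denaturing gel, indicate incomplete assembly. If you find them, change the linkers, confirm the size and image again before taking reciprocals. Meanwhile, treat your rates as sensor properties.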